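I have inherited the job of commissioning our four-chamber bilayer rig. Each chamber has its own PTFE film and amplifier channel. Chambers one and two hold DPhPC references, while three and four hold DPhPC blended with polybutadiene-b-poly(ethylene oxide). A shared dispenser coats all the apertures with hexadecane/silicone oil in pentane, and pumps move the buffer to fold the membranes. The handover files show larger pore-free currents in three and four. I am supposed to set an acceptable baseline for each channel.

I could simply give three and four looser limits, but that might write an avoidable leak into the specification. Those chambers hold the hybrid, which is said to seal on hexadecane and leak once silicone oil is included. My references tolerate both, so their good baselines cannot vouch for the dispenser's contents.

Cycling the pumps again will leave the same oil around each hole. I need new films, chambers without silicone residue, and a clean dispenser filled with 4% v/v hexadecane in pentane. I will give the drops two minutes to dry and the membranes five to ten to settle. Then I will check capacitance for plugs and work out [I(V) − I(0)]/V, looking for less than about 0.1 nS.

I have only a qualitative observation on one copolymer to go on. I will therefore run both materials with both coatings several times, rotating amplifier channels and keeping silicone-exposed parts separate. If the excess follows only the hybrid with silicone oil, I will switch the whole rig to hexadecane and set limits from those baselines.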